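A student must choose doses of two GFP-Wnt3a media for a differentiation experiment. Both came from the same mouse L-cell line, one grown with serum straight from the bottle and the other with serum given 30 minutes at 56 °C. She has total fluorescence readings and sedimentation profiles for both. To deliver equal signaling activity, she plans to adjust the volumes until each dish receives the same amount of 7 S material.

**1. How should she expect the media to differ?**

The heated serum should give a smaller 7 S peak and mostly high-molecular-weight Wnt3a, because heating impairs formation of the complex with afamin. She can confirm this by comparing area fractions after culture with unheated, heated, and heated plus afamin versions of one serum lot. Purified afamin should restore the peak.

**2. Why could her dosing rule mislead her?**

It counts only afamin-bound Wnt as active. Large assemblies contribute about half the signal even with undamaged serum, and they appear to remain functional. Binding partners such as sFRP2 and the Frizzled8 cysteine-rich domain can dissociate them. Matching the 7 S amounts would probably overdose the dishes receiving the heated-serum medium.

**3. How should she set the doses?**

She should subtract the fluorescence of medium from nonexpressing cells and start by matching total GFP. Because evidence for the assemblies' activity is indirect, she should then titrate both media in a Wnt reporter assay and choose volumes giving equal, unsaturated responses. If she specifically needs afamin-bound Wnt, she should use unheated or supplemented serum.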